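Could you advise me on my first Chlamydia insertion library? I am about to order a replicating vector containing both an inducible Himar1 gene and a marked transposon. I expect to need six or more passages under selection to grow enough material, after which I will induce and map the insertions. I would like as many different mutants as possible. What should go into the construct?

Specify E137K, with glutamine retained at 131, behind the tet promoter and riboswitch A. C9 is more active, but in at least one C. trachomatis strain, cultures carrying it in your layout die out by about passage four to six, even uninduced. E137K cultures survive and make insertions.

First, follow several uninduced lines through your full schedule, selecting for the backbone and counting inclusions against an empty-vector control. If they keep pace, and induction increases the number of distinct chromosomal insertions, scale up those E137K lines.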